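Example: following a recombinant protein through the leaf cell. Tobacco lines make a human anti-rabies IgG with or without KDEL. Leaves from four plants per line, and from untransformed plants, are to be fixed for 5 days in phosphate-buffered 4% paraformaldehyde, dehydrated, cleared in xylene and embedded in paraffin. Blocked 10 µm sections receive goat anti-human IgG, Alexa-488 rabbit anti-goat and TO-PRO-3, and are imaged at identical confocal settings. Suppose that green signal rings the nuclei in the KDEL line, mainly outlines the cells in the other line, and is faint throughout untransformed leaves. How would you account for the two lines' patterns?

Let's start where both antibodies start, in the endoplasmic reticulum, where the chains fold and assemble. Without a retention signal, IgG travels through the Golgi and leaves the cell. With KDEL, molecules reaching the Golgi are captured by a receptor and returned.

Could we be looking at autofluorescence? Cell walls can glow green, especially after five days in aldehyde, and that would outline cells. But it would have to rival the antibody signal, and our identically processed untransformed leaves are faint. That also argues against nonspecific antibody binding.

We should also remember that the vacuole presses the cytoplasm against the wall, so an outline alone cannot separate cortical ER from extracellular space. However, if much of the untagged antibody were stuck in the ER, we would expect nuclear rings in that line too, and the KDEL line shows that such rings survive our processing.

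So we read the patterns as retention versus secretion. KDEL keeps IgG in the ER, including the nuclear envelope, which is continuous with it and surrounds the TO-PRO-3-stained DNA. Some peripheral signal from cortical ER would fit as well. Without KDEL, IgG is most likely secreted into the wall and intercellular space, outlining the cells.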